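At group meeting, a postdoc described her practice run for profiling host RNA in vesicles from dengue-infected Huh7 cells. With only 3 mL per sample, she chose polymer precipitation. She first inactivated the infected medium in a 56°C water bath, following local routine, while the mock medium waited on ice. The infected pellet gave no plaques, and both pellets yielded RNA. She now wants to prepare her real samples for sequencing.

**Review:** An absence of plaques does not show that viral RNA is gone. Warming breaks virions more readily than vesicles, but traces of their RNA still reach the pellet. The key correction is to have RNase A in the tube as the virions break, while surviving vesicle membranes protect the RNA she wants. The mock must also receive the whole treatment, or handling differences will look like responses to dengue.

She should clear all media for an hour at 5,000 × g and 4°C, supply RNase A at 1 U/mL with no detergent, and only then start an hour at 56°C. A cold 15-minute spin at 3,000 × g removes denatured serum protein. She can then precipitate the supernatant, remove all liquid, and dissolve the pellet straight into strong denaturant to stop leftover enzyme.

Success with dengue should not be assumed. Her next practice run needs untreated, heat-only and fully treated aliquots, with viral RT-PCR alongside plaque assays, under normal containment. Electron microscopy, marker blots and an RNA-selective dye will show whether loaded vesicles survive.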